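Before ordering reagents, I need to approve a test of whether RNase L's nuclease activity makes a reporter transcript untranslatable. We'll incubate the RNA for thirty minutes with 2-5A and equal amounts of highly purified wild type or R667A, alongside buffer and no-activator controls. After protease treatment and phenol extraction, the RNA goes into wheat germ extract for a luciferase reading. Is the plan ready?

Stray nuclease is the obvious worry, but the no-activator controls should reveal it. What catches my eye is the reliance on one dead mutant, when a substitution can disable neighbouring functions too. In HIV integrase, changes that prevent RNA binding also prevent binding to the host protein INI1. In cells, R667A can fail to rescue where inactive Y312A succeeds, possibly through altered partner contacts.

For that to fool me, some second function must be able to reach the readout. Here the enzyme has no partners in the tube and is destroyed before translation starts. Only what it did to the RNA carries forward.

R667A is therefore an adequate catalytic control, with no need for activator-contact mutants or fragments. I'll run the plan as written.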